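Things that travel together get mistaken for one thing. Consider a cell biologist measuring how well an enzyme attaches glutamate chains to tubulin. Her antibody also detects those chains on another protein, which runs almost level with tubulin on the gel. Unless she resolves the bands and identifies tubulin independently, she credits it with both signals, and defective enzymes look competent. Position tells her how something moves, and several things can move that way.

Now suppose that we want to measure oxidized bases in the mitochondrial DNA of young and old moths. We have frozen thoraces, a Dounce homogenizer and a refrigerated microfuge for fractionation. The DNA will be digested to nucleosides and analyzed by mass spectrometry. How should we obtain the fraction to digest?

Notice that we too will sort by movement, then use a detector blind to origin. Our pellet is her gel region, and nuclear DNA is her extra protein. Once digested, it would be counted as mitochondrial, dragging our estimate toward the nuclear value.

You might expect 1,000 × g to dispose of it. In moth thorax, much stays behind, and a following 6,000 × g pellet is no more mitochondrial, by DNA ratio, than the tissue itself.

So clear at 1,000 × g, remove nuclear material at about 6,000 × g, and collect mitochondria from that supernatant at 13,000 × g. Give each spin 10 minutes at 4 °C. Tune the middle force by qPCR for a mitochondrial and a single-copy nuclear gene. Even then, perhaps only a quarter of the DNA will be mitochondrial, so take the 13,000 × g pellet forward for further purification, and check its purity before digesting it.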